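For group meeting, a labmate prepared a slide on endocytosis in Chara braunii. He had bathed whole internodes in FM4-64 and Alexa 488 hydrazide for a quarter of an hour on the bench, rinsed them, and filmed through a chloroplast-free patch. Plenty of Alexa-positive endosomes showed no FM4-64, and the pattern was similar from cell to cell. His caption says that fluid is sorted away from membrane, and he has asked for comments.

The caption is premature. His cells were making vesicles while the dyes were still soaking through the wall, possibly at different rates. That alone could yield single-labelled endosomes, and it would do so consistently.

The essential repair is to let both dyes soak in together while cold suspends uptake. After ten minutes of chilling, the internodes should spend 45 minutes on ice in a mixture of 10 µM FM4-64 and 2 mM Alexa 488 hydrazide. Saving either dye for the warming step defeats the purpose. He should wash for at least ten minutes in ice-cold medium, verify that the cytoplasm is still free of puncta, and allow about 40 minutes at room temperature. Using fast scans, he can then score the proportion of Alexa-positive endosomes containing FM4-64 in each cell, alongside bench-loaded cells chased equally long.

If nearly all now carry both, the caption should describe a probable staining or detection effect. If not, he should prolong loading to a plateau and examine sensitivity before claiming sorting. Evidence for the wall mechanism is thin, so he should offer it only as a likely explanation.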